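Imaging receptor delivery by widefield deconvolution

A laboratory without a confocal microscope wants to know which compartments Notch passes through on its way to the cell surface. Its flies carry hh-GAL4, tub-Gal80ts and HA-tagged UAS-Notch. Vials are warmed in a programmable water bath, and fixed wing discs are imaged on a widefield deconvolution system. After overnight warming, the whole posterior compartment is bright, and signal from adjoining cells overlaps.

Overnight induction mixes protein of all ages, which no image processing can separate. It also encourages the belief that nothing appears for six to eight hours. In fact, two hours at 29 °C can give detectable Notch in single, well-separated posterior cells. Their unlabelled neighbours contribute little stray light, so each can be examined individually.

Rear larvae at 18 °C, warm them for two hours, and fix one batch at once. Return the remainder to 18 °C and fix after one, two and four hours. Search at high magnification and collect stacks through the entire epithelium, using the anterior compartment as background. Shorten the warming if positive cells touch, and extend it if there are none.

The first signal lies in endoplasmic reticulum puncta around the nucleus, which resemble endosomes and should be identified with Calnexin. Expect Golgi (Golgin84) at about one hour, apical membrane at two, and endosomes (Rab5, Rab7) and nucleus at four. These timings rest on limited qualitative observations, so confirm the order on your own instrument.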